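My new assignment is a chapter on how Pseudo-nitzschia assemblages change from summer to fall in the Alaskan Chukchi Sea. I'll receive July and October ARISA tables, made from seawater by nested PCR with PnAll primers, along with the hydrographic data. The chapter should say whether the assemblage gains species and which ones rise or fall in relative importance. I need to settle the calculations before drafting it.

I should expect Fragilariopsis oceanica in these tables, at 190 bp. Counted in, it adds a false species and depresses all the real proportions. Its share tends to be higher in colder, saltier water, so different water masses on the two cruises could produce an apparent seasonal shift.

I'll start by classifying peaks, with sizes calibrated against sequenced products. The confirmed set is 142, 147, 150/151 (one species), 168, 178 and 180 bp. The 190 bp peak goes under F. oceanica, and everything else stays unassigned. Then I'll try richness and proportions with only that set in the count and denominator, and compare the July-to-October change with its all-peak version.

Is that sure to recover the true assemblage? No. I can rely on 190 bp belonging outside the genus, and on the comparison to show whether this choice affects my story. The confirmed-only calculation is just the best thing to try first, because unassigned peaks may hide real Pseudo-nitzschia. I'll write the chapter explicitly about confirmed species and plot each cruise's F. oceanica and unassigned signal shares next to them.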